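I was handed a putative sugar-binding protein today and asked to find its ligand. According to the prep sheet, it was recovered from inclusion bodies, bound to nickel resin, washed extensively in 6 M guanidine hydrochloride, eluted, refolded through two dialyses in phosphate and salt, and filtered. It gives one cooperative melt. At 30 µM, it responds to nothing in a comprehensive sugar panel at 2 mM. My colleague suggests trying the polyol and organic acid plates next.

I would distrust a flat panel from natively purified protein, which can retain host metabolites and miss even millimolar ligand until it has been exhaustively dialysed. This batch, though, was washed while unfolded and refolded in plain buffer. Anything it held in the cell should have gone out with the washes, so stripping it and repeating the sugars would duplicate work already done. I will run the polyols and organic acids as suggested, at 1–2 mM, and take shifts of about 2 °C or more to calorimetry.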